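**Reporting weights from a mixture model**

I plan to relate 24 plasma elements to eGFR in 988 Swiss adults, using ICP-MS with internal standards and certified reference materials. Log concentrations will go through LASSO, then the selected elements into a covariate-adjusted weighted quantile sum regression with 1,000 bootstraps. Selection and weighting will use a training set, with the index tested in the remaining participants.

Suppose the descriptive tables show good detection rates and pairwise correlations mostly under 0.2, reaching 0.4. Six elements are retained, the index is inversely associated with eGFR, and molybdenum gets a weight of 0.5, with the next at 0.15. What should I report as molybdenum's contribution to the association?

The first thing I'd consider is whether molybdenum could be taking credit for a correlated element. LASSO can choose arbitrarily among near-duplicates, and weighted quantile sum regression can shift weight between them, but that becomes serious at correlations of roughly 0.7–0.8 or more. Your strongest pair shares only 16% of its variance, corresponding to a variance inflation of about 1.2 for that pair, and most share under 4%. That is far too little to make a lead of 0.5 over 0.15 a likely product of collinearity. Good detection rates also mean the quantiles should reflect real concentration differences.

The weights will still be imprecise, because they come from only the training portion, and the held-out test validates the index as a whole. Provided the association holds there, I would trust molybdenum's first place more than the exact 0.5 or the order of the smaller weights. The bootstrap distribution will show that spread, conditional on the six elements selected.

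The word contribution also needs care. Molybdenum is cleared largely in urine, so lower filtration could readily raise its plasma concentration and might explain much of the relationship. That leaves its statistical contribution intact, but means the weight cannot be read as a share of kidney damage.

I would report molybdenum as the leading contributor, carrying about half the weight of the six-element index inversely associated with eGFR, compared with 15% for the next element. Give its bootstrap interval, the equal-weight benchmark of about 0.17, and the held-out index coefficient. In the fitted model, a one-quantile rise in molybdenum alone corresponds to half the eGFR difference associated with a one-quantile rise in all six. The 50% is thus a share of this index's association, and should not be described as the proportion of eGFR variance explained.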